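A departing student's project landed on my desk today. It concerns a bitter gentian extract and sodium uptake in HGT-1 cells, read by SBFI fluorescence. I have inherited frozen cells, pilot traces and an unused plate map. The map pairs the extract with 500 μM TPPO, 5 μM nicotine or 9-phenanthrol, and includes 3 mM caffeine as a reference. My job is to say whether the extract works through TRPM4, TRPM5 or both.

What would each drug do with no extract present? TPPO at this concentration roughly matches the caffeine reference, and adding it to caffeine about doubles the rise. Yet that caffeine response largely disappears with TRPM5 knockdown, so a tall TPPO bar would exclude nothing. Nicotine pulls resting sodium down, which can pass for inhibition. The TRPM4 blocker 9-phenanthrol shares SBFI's wavelengths and lingers after washing.

I am redrawing the map around four groups: TRPM4 siRNA, TRPM5 siRNA, non-targeting siRNA and mock transfection, with silencing verified by qPCR. Each needs its own vehicle and extract wells. Signals of a few percent call for six replicates and four or more independent runs.

At half an hour, I will divide each group's extract ratio by its vehicle ratio and subtract one. Dividing the knockdown response by the control response, then taking that from one, gives the fraction lost. Consistent loss implicates that channel. Sodium-free buffer should abolish the rise.

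TPPO's behaviour at lower doses is unsettled, so it returns only if a drug-only dilution series reveals a quiet concentration.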